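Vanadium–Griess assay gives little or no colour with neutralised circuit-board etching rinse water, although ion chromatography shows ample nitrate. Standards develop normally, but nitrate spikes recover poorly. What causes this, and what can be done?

My best bet is dissolved copper, which ammonia or chelators keep in solution at neutral pH. Vanadium(III) apparently reduces it to copper(I), impairing nitrate reduction and catalytically destroying the diazonium intermediate before it forms the dye. Suppression starts near 2 µM copper (0.13 mg/L), and colour can vanish above about 200 µM (13 mg/L), which etch rinses easily reach.

Next comes leftover oxidant from the etch, such as persulfate, peroxide or chlorate. These survive neutralisation, consume the vanadium(III) needed to reduce nitrate and can destroy the nitrite or dye. Iron(III) from a ferric chloride etch uses up reductant too, though most should have precipitated.

Try dilution first. Run 10, 50 and 100-fold dilutions, each with and without a nitrate spike, going further if copper still exceeds about 2 µM and nitrate remains measurable. If two give the same corrected concentration with 90 to 110% recovery, you have your method.

To identify the cause, use copper and peroxide test strips, and ask which etchant the line uses. Strips can miss low but interfering copper levels. Starch and iodide will reveal persulfate, given several minutes, but copper and iron also respond, so remove them first. Also try a nitrite spike with Griess reagent without vanadium. Good colour fits copper(II), which needs the reductant to interfere, or another problem in the reduction step, while poor colour means nitrite or the colour reaction is being affected directly. If nitrite disappears, ask about sulfamate from plating or cleaning baths, which destroys it in acid.

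For metals, raise the pH to about 9 to 10 with sodium hydroxide, filter and reneutralise. Copper held by ammonia is better removed with a chelating resin in the sodium form, although strong chelators such as EDTA can defeat this. Remove peroxide with a little catalase at neutral pH. For persulfate, you can try sulfite, but dose it carefully because any excess also suppresses colour. Check that the final reaction is as acidic as your standards, since heavily buffered samples slow colour development.

Take a blank, a standard and a spiked sample through any treatment, and compare a few results with ion chromatography. Standard additions can correct moderate suppression, but won't rescue a signal that is nearly absent. If recovery remains poor or the waste varies between batches, use ion chromatography for the reported results.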